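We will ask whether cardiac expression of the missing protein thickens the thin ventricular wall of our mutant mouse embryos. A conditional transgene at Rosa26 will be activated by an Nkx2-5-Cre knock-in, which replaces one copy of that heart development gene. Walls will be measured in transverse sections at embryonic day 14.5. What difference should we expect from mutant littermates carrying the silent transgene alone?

These groups differ in the vehicle as well as the payload, and vehicles have effects of their own that such a comparison cannot separate. Lipid-protein particles used to deliver a growth signal, for instance, can expand blood progenitors with nothing loaded, for reasons unknown.

Your vehicle is an allele that removes a copy of a cardiac regulator. The difference you see will be rescue plus whatever that does in this mutant, so I cannot predict it. I suspect further thinning, which would make real rescue look like failure. Fly geneticists have a similar case: repo-GAL4, a lethal insertion in repo, can extend an already long mutant nerve cord by close to half, perhaps because one working copy is too few.

Please add mutants with one copy of the same Cre allele and no transgene, and measure rescue from them, with a confidence interval. Comparing them with mutants carrying neither element should show whether Cre carriage alters the wall. Rely on a Cre-negative baseline only if those two agree within a narrow interval.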